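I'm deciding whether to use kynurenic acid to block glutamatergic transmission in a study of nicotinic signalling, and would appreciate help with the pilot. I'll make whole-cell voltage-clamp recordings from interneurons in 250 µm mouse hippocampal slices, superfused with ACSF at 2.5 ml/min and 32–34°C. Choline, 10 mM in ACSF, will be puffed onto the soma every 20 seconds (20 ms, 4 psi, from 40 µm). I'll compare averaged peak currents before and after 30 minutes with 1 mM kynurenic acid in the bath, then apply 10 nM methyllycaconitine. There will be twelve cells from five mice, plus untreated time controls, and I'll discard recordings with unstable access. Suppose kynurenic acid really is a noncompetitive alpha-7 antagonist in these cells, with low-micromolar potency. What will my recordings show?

The peak I'd be measuring reflects how many alpha-7 channels open during the brief arrival of choline. My first concern is that the puff contains no kynurenic acid, so it could wash antagonist away and hide a block. Choline can't outcompete a noncompetitive antagonist, which leaves dilution followed by unbinding. Taking a half-blocking concentration of roughly 5 µM, the bath is 200-fold above it. Even a tenfold local dilution would leave about 95% block. Restoring half the response would require replacing about 99.5% of the fluid around the receptors, with dissociation also occurring before the peak. A gentle 20 ms puff from 40 µm into tissue equilibrated for 30 minutes is very unlikely to do that.

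Could something else mimic a block? Rundown or pipette drift could, but the time controls and access criterion address these, and 20 seconds should allow recovery from desensitization. Losing glutamatergic input might trim the response slightly, but a fast somatic choline current should be mostly direct. If kynurenic acid had no alpha-7 action, I'd expect peaks to track the time controls and then disappear in methyllycaconitine.

So, if it really is a low-micromolar noncompetitive antagonist, I expect the choline current to be almost abolished, by roughly 90% or more, while time controls stay near baseline. Methyllycaconitine would have little left to remove, so applying it to the time controls would best confirm the current's identity. That result would rule out 1 mM kynurenic acid for the nicotinic study, whereas an intact current would be good evidence against the supposed potency.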